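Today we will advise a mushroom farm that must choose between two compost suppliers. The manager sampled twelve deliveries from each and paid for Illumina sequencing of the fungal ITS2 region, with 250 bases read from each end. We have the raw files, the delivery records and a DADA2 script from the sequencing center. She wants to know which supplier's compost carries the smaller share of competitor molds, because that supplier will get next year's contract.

Before ranking suppliers, make sure the molds survive your software. In some fungi, including Trichoderma, read quality can crash midway. Standard filtering and merging then discard those reads, so moldy compost can look clean.

After removing primers and read-through, put every sample through paired-end Trimmomatic with SLIDINGWINDOW:5:20, which cuts each read where its five-base mean quality first falls below 20. Then filter surviving pairs with truncLen=0, denoise and merge. We don't know how many fungi behave this way, so compare genus counts with and without trimming, watching for long amplicons that lose their overlap. Now you can compare suppliers.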